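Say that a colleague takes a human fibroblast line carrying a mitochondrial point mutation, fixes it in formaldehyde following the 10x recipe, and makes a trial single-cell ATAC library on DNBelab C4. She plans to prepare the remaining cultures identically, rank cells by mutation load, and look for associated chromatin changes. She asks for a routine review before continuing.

Revisit the fixation before committing more cultures. On C4, formaldehyde can give sparse mitochondrial coverage, which would blur her ranking. Methanol raises the mitochondrial share severalfold in some lines, though hers may respond differently. She should split one culture between fixatives, matching lysis and shallow sequencing depth. For the methanol half, use 1 mL of precooled absolute methanol for 10 minutes on ice. Include mouse cells to reveal contamination. If unique mitochondrial fragments per cell increase, nuclear signal stays adequate, and cross-species mitochondrial DNA is within about 1%, she should switch to methanol.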